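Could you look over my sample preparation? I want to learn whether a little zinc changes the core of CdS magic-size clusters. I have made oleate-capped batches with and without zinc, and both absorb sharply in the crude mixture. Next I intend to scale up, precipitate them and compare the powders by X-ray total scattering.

Remake both with phenylacetate before scaling up. Oleate-capped CdS clusters may partly become quantum dots as you purify them, and you could mistake that extra order for an effect of zinc. Labs disagree on the benefit, and it may not extend to your doped material, so follow each batch's spectrum through washing and drying, watching for shifts or a red tail.

Give both powders the same controlled temperatures during drying, storage and scattering, since temperature alone switches CdS cluster isomers in the solid. Collect data soon, then recheck absorption.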